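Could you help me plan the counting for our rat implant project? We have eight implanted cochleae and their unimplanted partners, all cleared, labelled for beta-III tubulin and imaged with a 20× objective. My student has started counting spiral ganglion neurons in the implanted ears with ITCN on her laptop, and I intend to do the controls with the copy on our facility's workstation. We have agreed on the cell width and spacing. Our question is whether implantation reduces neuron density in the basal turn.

Your two computers may be running different versions of ITCN, which could create or conceal a loss of neurons. I would proceed in this order.

1. Compare the two dialogs before counting further. The UC Santa Barbara release has an adjustable threshold, whereas the official ImageJ download reportedly lacks one and operates at 0.0. That can inflate counts by more than half, even with your agreed width and spacing.

2. Put the Santa Barbara release on both machines, enter 0.1, and scale the size settings to your pixels. Repeat anything counted without a threshold.

3. Trace Rosenthal's canal in about five mid-modiolar sections per region, leaving out those shadowed by the electrode.

4. Obtain blind hand counts for a subset of those tracings in every turn. Scale each turn's automated counts by its manual total divided by its automated total. Do not borrow the approximate guinea pig conversion of 0.63 for counts at 0.0, because your species, label and optics differ.

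5. Compare basal densities between paired ears, and document the software source, threshold and calibration.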